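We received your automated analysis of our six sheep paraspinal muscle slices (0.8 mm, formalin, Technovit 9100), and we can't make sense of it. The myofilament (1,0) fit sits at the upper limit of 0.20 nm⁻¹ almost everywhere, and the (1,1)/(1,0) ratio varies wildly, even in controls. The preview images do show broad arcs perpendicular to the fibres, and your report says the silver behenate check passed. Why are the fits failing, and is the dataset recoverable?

Our fitting limit is the likely cause, and the data are very probably recoverable. It excludes spacings below 31 nm, but Technovit 9100 processing can shrink the lattice further, moving both peaks to roughly 1.4 times their native q. A misplaced (1,0) fit then corrupts the ratio, so please disregard both outputs. The arcs suggest that lattice order survives, and refitting should need no new scans.

1. Average equatorial sectors (±20 degrees) from each slice, subtract resin background and locate the peaks. Start near 0.25 nm⁻¹ for (1,0) and 0.43 nm⁻¹ for (1,1), though your shrinkage may differ.
2. Reset the (1,0) bounds accordingly, perhaps to 0.17 to 0.32 nm⁻¹, allowing broad widths and fitting out to 0.65 nm⁻¹.
3. Tie the (1,1) position to √3 times the (1,0), binning weak pixels.

If (1,1) remains unresolved, report only (1,0) spacing and orientation. Compare identically processed slices, since these spacings won't match living muscle.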